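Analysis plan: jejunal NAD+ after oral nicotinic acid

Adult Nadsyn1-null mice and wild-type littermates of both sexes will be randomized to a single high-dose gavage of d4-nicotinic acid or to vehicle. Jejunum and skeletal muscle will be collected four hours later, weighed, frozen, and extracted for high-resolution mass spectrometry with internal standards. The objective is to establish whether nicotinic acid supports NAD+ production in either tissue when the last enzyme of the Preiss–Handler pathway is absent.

**Primary endpoint.** The endpoint will be the difference in total NAD+, in pmol per mg, between dosed and vehicle-treated null mice. Deuterium incorporation will not be a condition for declaring a response.

**Atom mapping.** The Preiss–Handler pathway preserves the administered ring. An alternative passes through nicotinic acid riboside (NAR), whose base BST1 trades for endogenous nicotinamide. The resulting nicotinamide riboside (NR) forms NAD+ independently of NADSYN1 and carries no tracer. An enrichment endpoint could miss this entire contribution.

**Quantification.** Isotopologues M+0 through M+4 will be corrected for natural isotope abundance and calibrated to absolute amounts. Labeled NAD+ will be the sum of M+1 through M+4, with M+3 expected to predominate because one deuterium is lost during redox cycling. NAR, NR, and nicotinamide isotopologues will be measured in the same extracts.

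**Estimation.** Within each tissue and genotype, we will calculate mean(dosed) − mean(vehicle) for total, unlabeled, and labeled NAD+, each with a Welch 95% confidence interval.

**Interpretation.** The following rules are fixed in advance:

- An interval for the total lying above zero will indicate pool expansion.
- A predominantly labeled gain will indicate ring retention and, in wild types, validate the tracer.
- An M+0 gain approximately matching the total gain, accompanied by more labeled NAR and unlabeled NR, will support base exchange.
- An M+0 gain lacking those accompanying changes will be reported as unresolved, since reduced consumption could produce it.
- Labeled nicotinamide will be flagged, as exchange could then introduce label indirectly.

**Scope.** Prior support for the bypass is limited. BST1's Km for NAR is about 2.5 mM, so the route probably requires both abundant enzyme and accumulated substrate. Jejunal findings will not be extended to muscle or to dietary intake. Attribution to BST1 would require loss of the response in double knockouts.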